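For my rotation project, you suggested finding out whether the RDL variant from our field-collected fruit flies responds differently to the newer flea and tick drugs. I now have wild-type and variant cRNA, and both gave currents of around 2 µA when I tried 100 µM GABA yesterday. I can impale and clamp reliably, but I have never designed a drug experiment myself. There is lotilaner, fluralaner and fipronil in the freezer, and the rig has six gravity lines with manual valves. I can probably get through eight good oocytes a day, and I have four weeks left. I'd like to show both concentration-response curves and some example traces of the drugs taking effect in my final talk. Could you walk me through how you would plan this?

Your expression is fine, so I'd aim for cumulative inhibition curves from six oocytes per drug and receptor. That makes 36 recordings, plus about 18 for your example traces.

1. In week one, measure GABA curves at -60 mV, roughly 1 µM to 1 mM, swapping reservoirs as needed. Use each receptor's own EC50 for inhibition curves so activation is matched. Scout each drug at 1, 10, 100 and 1,000 nM.

2. Assign your lines to buffer, GABA, and two drug concentrations with and without GABA, all with 0.1% DMSO. Swap reservoirs midway to cover four concentrations, centered on your pilot IC50s.

3. In weeks two and three, give 20 second pulses every 90 seconds. Once three controls agree within 10%, preincubate for 75 seconds and apply five pulses per concentration, ascending. Run one drug daily, alternate genotypes, include a vehicle run for each, and use at least two oocyte batches.

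4. Record example traces on fresh oocytes at EC10 without preincubation. Give five 30 second controls at one-minute intervals, then five with 100 nM drug, measuring each peak and end current. Fipronil should inhibit immediately, but lotilaner can enlarge the first response before inhibiting later ones, which preincubation hides. Check whether fluralaner and your variant do this too.

5. For the curves, measure current at the end of each fifth pulse, normalize to control, correct for vehicle rundown, and compare per-oocyte log IC50s between genotypes. Keep week four for repeats and slides.

These drugs wash out poorly and stick to tubing, so use a fresh oocyte per curve, clean the chamber between cells, and replace drug lines between compounds. If rundown exceeds about 20%, use one concentration per oocyte and drop one isoxazoline. Keep fipronil, since it is your best comparison with known resistance variants.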